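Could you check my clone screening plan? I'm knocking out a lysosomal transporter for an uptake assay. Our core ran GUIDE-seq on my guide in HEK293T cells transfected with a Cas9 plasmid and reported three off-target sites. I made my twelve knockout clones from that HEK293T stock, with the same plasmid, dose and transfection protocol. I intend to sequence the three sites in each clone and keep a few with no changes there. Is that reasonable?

Yes, go ahead. A GUIDE-seq list can mislead when it is carried from a plasmid-transfected line into primary cells given Cas9 ribonucleoprotein, where different sites may be the most susceptible. That calls for sequencing predicted sites as well. Your clones share their cells and delivery with the discovery run, so its hits are the appropriate ones to screen.

Amplify the three loci from every clone and the parental stock, discard altered clones, and compare uptake in two or three independent knockouts. Describe them as unedited at the loci you tested.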